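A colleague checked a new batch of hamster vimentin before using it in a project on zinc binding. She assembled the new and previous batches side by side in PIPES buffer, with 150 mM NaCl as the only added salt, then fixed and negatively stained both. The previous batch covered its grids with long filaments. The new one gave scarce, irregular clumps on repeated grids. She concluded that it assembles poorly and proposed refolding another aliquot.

Her reading is sound. Sparse grids can mislead when vimentin is assembled with zinc, because the resulting large bundles seem to be lost in grid preparation and need to be viewed unwashed on a slide. These reactions contained only NaCl, which produces individual 10 nm filaments that negative staining shows well, as her previous batch confirms. Light microscopy would not resolve those filaments. She should go ahead with refolding and check the fresh aliquot by electron microscopy in the same way, again beside the good batch.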